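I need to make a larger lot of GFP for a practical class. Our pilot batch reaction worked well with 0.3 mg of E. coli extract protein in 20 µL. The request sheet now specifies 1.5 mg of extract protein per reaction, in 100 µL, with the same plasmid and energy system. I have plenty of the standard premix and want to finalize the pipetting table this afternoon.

Five times the extract makes me think about nucleoside triphosphates. When extract concentration goes well beyond 10–20 mg/mL, their optimum rises, and it can take two or three times the normal level to recover yield.

Here, though, the volume also grows fivefold. Both reactions contain 15 mg/mL, so that problem does not arise, and richer nucleotide levels might only inhibit synthesis. I will multiply every pilot volume by five, keep the standard premix, choose a vessel roomy enough for good aeration, and run a pilot-sized control alongside.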